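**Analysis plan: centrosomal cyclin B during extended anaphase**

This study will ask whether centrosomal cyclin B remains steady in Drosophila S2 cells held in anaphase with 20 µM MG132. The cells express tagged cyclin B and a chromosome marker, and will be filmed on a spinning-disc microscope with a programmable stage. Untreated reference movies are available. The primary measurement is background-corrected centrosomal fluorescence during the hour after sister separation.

Eligibility will depend on lead time, defined as anaphase onset time minus drug addition time. We will retain cells with lead times of about 30–60 minutes. Dosing at onset would merely measure normal cyclin B destruction, because S2 cells exit before MG132 takes effect.

To obtain eligible cells, we will mark many untreated metaphases regardless of how close they seem to separation, record a baseline, and dose the whole dish at a logged time. All positions will be imaged about every five minutes for at least two hours with the drug present. Early exits will not end a session.

Whole movies will be classified as normal exit, anaphase arrest or metaphase arrest. Anaphase arrest requires separated, condensed chromatids without nuclear reformation long after controls exit. Since the window has thin support and no established yield, we will first confirm it by plotting outcome against lead time.

Fluorescence traces from eligible, arrested cells will be aligned to onset, annotated for metaphase-like reversion, and compared with untreated traces. Conclusions will refer to an anaphase-like state with active Cdk1.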